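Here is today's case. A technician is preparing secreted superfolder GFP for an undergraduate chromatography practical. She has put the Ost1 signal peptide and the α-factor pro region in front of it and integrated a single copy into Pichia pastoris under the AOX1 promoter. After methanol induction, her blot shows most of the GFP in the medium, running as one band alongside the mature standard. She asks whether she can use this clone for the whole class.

When would this leader worry us? Think about what the pro region does for superfolder GFP. Mostly, it helps the finished chain get into the endoplasmic reticulum, the ER, when the signal peptide acts after translation. Ost1 feeds the chain in during translation, so that job is already done. You still get a quicker departure from the ER, but in wild-type Saccharomyces cerevisiae you also lose more protein to the vacuole through Vps10. There, you would put Ost1 directly on GFP, keep the signal peptidase site, and discard the pro region, Kex2 site and spacer.

Now look at her organism. It is Pichia, where vacuolar GFP is negligible. Both Ost1 designs beat the complete α-factor leader for this protein, and the hybrid leaves little in the cells. So she should keep her clone and carry on.

Her remaining steps are routine. First, she judges secretion by blotting cells and medium from a single-copy integrant, which she has done. Second, she checks processing. Her band is the right size, and mass spectrometry is available if the exact end of the protein matters. Third, she repeats the blot under the induction conditions for the class batch. Labs have had mixed results with these leaders, so her own culture is the final check. Then she harvests.

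Had the yield been poor, she would have gone to the microscope before changing anything. Green cytosol means failed entry. Green vacuoles, confirmed with FM 4-64, mean diversion. Green ER by itself proves little, because good secretors can show it. For diversion in Saccharomyces, you can remove domain 1 of Vps10 and make sure carboxypeptidase Y stays inside. If secretion rises F-fold with equal synthesis, you were losing about 1 − 1/F. She needs none of that engineering.

And if next year's class uses a red protein or an enzyme? Then the winner may change, and she should try Ost1 alone, the hybrid and the complete leader together, scoring both quantity and cleavage.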